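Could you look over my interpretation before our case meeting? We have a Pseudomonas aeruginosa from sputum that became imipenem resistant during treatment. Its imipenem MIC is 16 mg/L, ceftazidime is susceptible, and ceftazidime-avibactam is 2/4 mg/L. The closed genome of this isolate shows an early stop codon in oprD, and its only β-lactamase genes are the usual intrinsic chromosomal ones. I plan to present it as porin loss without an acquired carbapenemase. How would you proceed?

Adding "possible hidden metallo-β-lactamase" by reflex would misdescribe this isolate. That caveat belongs where someone excludes the enzyme from ceftazidime-avibactam susceptibility alone, since active producers can look susceptible in ordinary low-zinc media. Your closed genome answers the question directly, as it contains no NDM, VIM, IMP or other acquired carbapenemase gene.

Go ahead as planned. Show the oprD stop codon, explain that losing this porin restricts imipenem entry while sparing ceftazidime, and report the MICs as measured. You need no EDTA or zinc experiments.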